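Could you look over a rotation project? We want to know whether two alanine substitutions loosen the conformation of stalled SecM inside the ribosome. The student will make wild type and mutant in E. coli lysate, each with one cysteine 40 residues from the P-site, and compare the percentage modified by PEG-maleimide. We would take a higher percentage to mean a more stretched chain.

Give each construct a series of single cysteines, at 45, 40, 35, 30, 25 and 20 residues from the P-site, and compare where labelling collapses. Position 40 alone reports how well that construct labels once exposed. Stretched SecM can level off about half as high as compact SecM, so your rule could deliver the opposite of the truth. The series is the recommended design, though nobody has formally benchmarked it against one site.

If the mutant cannot arrest, end both constructs' mRNAs at the arrest site with no stop codon. Treat isolated complexes with 1 mM of 5 kDa PEG-maleimide on ice for two hours, then with 100 mM DTT for ten minutes. Quantify the shifted fraction beside compact and extended references.

Establish each plateau from side-by-side triplicates at 45 and 40, with a cysteine-free control, going further out if values still climb. Then work inward to a steep, lasting fall, using half that plateau as a working convention. Call the mutant more stretched if its fall lies nearer the P-site than the wild type's.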